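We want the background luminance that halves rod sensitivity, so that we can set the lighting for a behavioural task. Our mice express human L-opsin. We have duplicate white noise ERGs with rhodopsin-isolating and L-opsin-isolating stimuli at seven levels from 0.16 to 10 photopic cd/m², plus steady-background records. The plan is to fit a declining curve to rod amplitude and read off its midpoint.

Cross-correlating the ERG with rhodopsin excitation recovers the summed linear response of every pathway that rhodopsin drives. In dim light, this has a trough near 32 ms and a peak near 60 ms. At about 2.5 to 10 cd/m², it can instead resemble an inverted, nearly full-sized cone response, positive near 15 ms and negative near 40 ms.

A trough search scores that negative lobe as rod N1. The false amplitudes raise the curve's tail and distort your midpoint, so classification must precede fitting.

1. Compute each impulse response against the modulated pigment's excitation, and process the steady records identically to estimate noise.
2. For each rhodopsin trace h that exceeds noise, calculate the signed correlations r(h, dimmest rod trace) and r(h, −L), where L is the L-opsin trace at that luminance.
3. Fit only reproducible, rod-shaped levels. Report inverted levels separately, neither flipped nor entered as zeros.
4. If the remaining points do not constrain the midpoint, record more dim levels.

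Results differ between laboratories, so check whether and where your own traces reverse.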